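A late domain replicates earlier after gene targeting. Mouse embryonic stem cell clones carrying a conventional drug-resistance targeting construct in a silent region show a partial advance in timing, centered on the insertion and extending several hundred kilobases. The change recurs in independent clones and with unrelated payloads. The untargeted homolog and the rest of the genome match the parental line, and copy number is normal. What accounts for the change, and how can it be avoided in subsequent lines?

The likeliest cause is the selection cassette. Conventional constructs usually use the mouse PGK promoter, which, like CAG, can advance a late domain even with a short marker, probably through the strong transcription it drives. Drug selection favors clones that keep it active. That fits a change confined to the targeted allele and shared by unrelated payloads.

To confirm it, excise the cassette from two or three clones, using recombinase sites if present or two Cas9 guides otherwise, and compare them with unexcised siblings. A return to late replication settles it. If the advance persists, look for other shared sequence, such as a payload promoter or retained plasmid backbone.

For subsequent lines, there are three good options:

- My default would be a cassette flanked by FRT or loxP sites and removed with transient Flp or Cre. Including a thymidine kinase marker lets you select for its loss with ganciclovir.
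- Where editing is efficient, use a marker-free donor, enrich briefly for transfected cells, and screen more clones by PCR.
- If the marker must stay, use human PGK, verified by sequence, which supports selection but rarely shifts timing in these cells. Keep the transcript short, with a strong polyadenylation signal, and point it away from long genes, since even human PGK can advance timing when it drives a long transcript. Loci differ, so validate it without a payload. Promoter traps are unlikely to work in a silent region.

Withdrawing the drug is not enough, because the promoter can stay active. Keep an identically processed empty vector control, and check that it matches the untargeted homolog before testing payloads.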